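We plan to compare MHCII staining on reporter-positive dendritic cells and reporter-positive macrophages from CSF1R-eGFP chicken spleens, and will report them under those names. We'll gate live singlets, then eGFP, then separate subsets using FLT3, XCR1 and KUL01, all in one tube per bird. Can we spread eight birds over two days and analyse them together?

Drift between days is the usual worry, but both subsets share a tube, so each bird supplies its own comparison.

Starting from a label does raise the question of what it misses, since an incomplete tool misleads when its targets are assumed to be fully covered. A fungal gene family, for example, can look dispensable when some members escape silencing inside the host plant. In your birds, a green gate omits about a fifth of splenic conventional dendritic cells, despite their normal surface CSF1R. A total count would need FLT3 and XCR1 gating on all live singlets.

However, your populations are defined and reported as reporter-positive, so non-green cells fall outside the question. Keep the eGFP gate and run four birds each day with the same settings. Calculate the ratio of MHCII staining between subsets within each bird, and analyse those eight ratios together.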